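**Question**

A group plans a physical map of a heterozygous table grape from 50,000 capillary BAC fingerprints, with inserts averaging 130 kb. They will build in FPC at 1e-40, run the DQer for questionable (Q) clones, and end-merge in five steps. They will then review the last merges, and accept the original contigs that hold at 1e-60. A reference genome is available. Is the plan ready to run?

**Model answer**

The acceptance test uses the same information as the construction. Wherever that is so, one fault can deceive both, and agreement inspires too much confidence. In yeast toxin assays, for instance, clearing, death staining and colony counts all measure inhibition or death, so all three miss cells that respond by changing shape.

Here the build, the DQer and the rebuild all score band sharing. Clones from different regions that share enough bands can be joined at the outset and stay joined at 1e-60, while the merge review never examines them. The group could therefore release chimeras as verified contigs.

The plan needs another step. Q-rich contigs can outlast the DQer, and should be treated as suspects. The group should rank final contigs by Q fraction and start with those above roughly 20%, or twice the map average. They should align repeat-masked end sequences to the reference, accepting unique, consistently oriented pairs within about 260 kb. A split requires at least two clones at each of two distant locations. Because other laboratories report mixed results, they should also sample low-Q contigs at random and adjust the threshold to what they confirm.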